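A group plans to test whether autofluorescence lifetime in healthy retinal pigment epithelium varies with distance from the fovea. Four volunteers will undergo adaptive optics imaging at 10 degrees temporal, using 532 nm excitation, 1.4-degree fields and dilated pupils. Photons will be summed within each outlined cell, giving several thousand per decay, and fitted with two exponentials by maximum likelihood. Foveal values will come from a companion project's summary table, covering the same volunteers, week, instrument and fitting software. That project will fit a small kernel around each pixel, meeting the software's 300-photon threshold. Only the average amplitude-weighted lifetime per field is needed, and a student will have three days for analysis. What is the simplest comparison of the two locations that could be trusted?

It is tempting to average our cell lifetimes and set them beside the foveal table. The volunteers, week, instrument and software all match, which removes most of the usual worries. Macular pigment could shorten foveal lifetimes under blue excitation, but it absorbs little at 532 nm, and confocal adaptive optics detection rejects most lens fluorescence.

However, sharing software gives us comparable numbers only if the fit behaves alike on both inputs. Maximum likelihood becomes nearly unbiased when photons are plentiful. We would have several thousand per decay, whereas the foveal kernels may have little more than 300, which constrains two lifetimes and their amplitudes poorly. The amplitude-weighted mean is particularly sensitive to the short component, and passing the software's threshold does not guarantee accuracy.

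Could averaging over a field rescue us? It would reduce scatter, but any bias shared by the small fits would remain. Pairing within volunteers would not help either, because the analysis changes along with the location in every person. We could see a convincing difference in all four that came entirely from binning, and we cannot predict its size or sign from these facts. Results on such an offset between pooled and pixel-kernel fits differ from lab to lab.

We could refit both locations from large photon sums, but that requires raw foveal decays, and we are only promised a table. We do control the temporal data, though. Since we need just one average per field, cell outlines add nothing essential, and dropping them saves much of the student's three days.

So we should process our temporal fields with the companion project's pixel-kernel method, copying its threshold, fit settings and averaging rule, and report the four paired differences. One precaution is to compare actual photons per fitted decay, since the temporal retina may be brighter, and to shrink our kernel or randomly thin our photons to match their counts. We can be fairly confident that this removes the main analytical confound. Whether a difference will survive is open, and with four volunteers it would be preliminary evidence about these two locations.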